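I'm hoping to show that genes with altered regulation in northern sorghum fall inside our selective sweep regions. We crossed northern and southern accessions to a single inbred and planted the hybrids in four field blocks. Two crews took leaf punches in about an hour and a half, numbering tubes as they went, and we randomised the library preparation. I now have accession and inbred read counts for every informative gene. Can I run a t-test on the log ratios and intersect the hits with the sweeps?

A quick intersection could credit selection with differences that arose while your crews walked the field. Dividing one allele by the other removes only what affects both proportionally. Where their responses to temperature or daylight differ, the ratio drifts, and in ninety minutes this can involve more genes than geography does. Shuffling libraries afterwards cannot undo it.

Begin by recovering each crew's sequence from the tube numbers and graphing it against region. Should north and south occupy separate stretches, describe the contrast as confounded and postpone the overlap test until you have punched leaves again, switching between regions throughout.

Should they be well mixed, replace the t-test with a precision-weighted regression for each gene:

log2(accession/inbred) = region + block + crew + cubic polynomial of order within crew.

Tabulate hits for order beside hits for region, and see how the regional estimates move when order is omitted. Take only the adjusted hits into your sweep comparison. They support cis-regulatory divergence in these leaves under these conditions, while adaptation needs evidence of its own.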